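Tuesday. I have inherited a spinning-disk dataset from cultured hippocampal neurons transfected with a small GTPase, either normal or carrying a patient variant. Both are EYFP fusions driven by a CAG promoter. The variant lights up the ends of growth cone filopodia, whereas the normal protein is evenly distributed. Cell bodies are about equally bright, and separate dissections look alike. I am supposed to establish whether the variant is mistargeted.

Most people would start by scoring more brightness-matched neurons, and I am tempted to. But that would only make me surer about the EYFP fusion. Cell body brightness does not tell me the concentration inside a filopodial tip. EYFP can weakly dimerize, and if only the variant gets crowded enough there, the tag might hold it in place while my control looks fine. Every dissection would repeat the error.

So cloning comes first. I will put mScarlet-I, an unrelated monomer, on both proteins, with the same promoter, linker and terminus. I need to check that the red wild type still works, then run all four constructs at comparable levels. For each, I will divide background-subtracted tip intensity by background-subtracted shaft intensity and compare the genotype gap with variation between cultures.

If the gap survives, I can pursue targeting. If it vanishes, I will flag a likely tag artifact. Red proteins can misbehave too, so a weakly expressed HA version would break the tie. I have little evidence on how often this happens. For now, my notes will say only that variant-EYFP accumulates.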